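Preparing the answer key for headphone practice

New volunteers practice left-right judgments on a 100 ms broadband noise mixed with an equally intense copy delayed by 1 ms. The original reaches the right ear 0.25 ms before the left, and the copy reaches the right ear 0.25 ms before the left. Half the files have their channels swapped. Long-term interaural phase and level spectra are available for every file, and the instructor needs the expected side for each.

Both sounds share one interaural time difference. Long-term spectra can mislead when a noise and its copy carry opposite time differences, which creates different spectral notches at the two ears and hides timing cues favoring the lead. Here both ears receive identical filtering.

1. Confirm that the level spectra match, since a mismatch would indicate a faulty file.
2. Divide low-frequency interaural phase by 2πf, where f is frequency, to recover the shared 0.25 ms difference.
3. Enter right for original files and left for swapped files, because listeners follow the earlier ear.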